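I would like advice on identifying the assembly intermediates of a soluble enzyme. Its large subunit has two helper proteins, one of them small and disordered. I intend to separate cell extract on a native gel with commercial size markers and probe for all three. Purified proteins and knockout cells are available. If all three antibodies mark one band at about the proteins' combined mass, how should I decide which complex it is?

Run purified components and complexes beside your extract, and confirm binding before you name the band. On 10% native gels, the small human assembly factor SDHAF4, when purified, forms a ladder of oligomers. Its complex with SDHA and SDHAF2 totals about 100 kDa but runs near 150 kDa, leaving SDHA–SDHAF2 and a free SDHAF4 oligomer near 100 kDa. If your helper acts similarly, three signals could come from two separate species. Labs differ even over those human complexes, so check yours as follows.

1. On one gel, load a dilution series of the small helper, each partner alone, complexes of verified composition, and your extract. Keep everything cold, and blot whole lanes for every component.
2. Compare each complex with its summed mass. If it runs elsewhere, first try assigning extract bands by its observed position. A match is only supporting evidence, because cellular complexes can hold additional partners.
3. If the helper alone gives a ladder, run it on a denaturing SDS gel. A single band by total-protein stain indicates that the rungs are self-oligomers.
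4. If a rung overlaps your band, knock out a partner required for binding, keeping the helper's level comparable. Signal that stays there probably isn't from the complex, whereas its loss supports binding.
5. If you see neither a shift nor a ladder, use summed mass for those complexes on that gel, unless a free partner runs at the same place.
6. Should a membrane protein become a candidate, match the extract's detergent and lipid, or spike the standard into the extract, before rejecting it.
7. Whatever the gel shows, test binding by co-immunoprecipitation.

Name the complex that both its migration and its binding support.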